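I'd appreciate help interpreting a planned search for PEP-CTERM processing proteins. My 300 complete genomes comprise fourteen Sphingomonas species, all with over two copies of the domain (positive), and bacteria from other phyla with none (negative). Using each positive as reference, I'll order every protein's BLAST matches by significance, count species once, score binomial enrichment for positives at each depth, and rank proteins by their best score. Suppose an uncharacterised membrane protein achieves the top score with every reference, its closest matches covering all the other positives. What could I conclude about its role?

Your score rewards any protein whose closest matches come from positive species. That points to function only when having the domain can be separated from being closely related. Could ancestry alone produce your result? Here it could, because every positive is a Sphingomonas and every negative belongs to another phylum. An ordinary housekeeping protein will match the other thirteen Sphingomonas first, and choosing its best depth puts the cutoff just after them, giving the maximum possible score. Hundreds of core proteins, perhaps over a thousand, should tie there. Changing the reference repeats the same comparison, so it adds no independent support.

To break the tie, add positives from distant lineages and negatives closely related to each positive group. Then check whether the candidate still tracks the domain, and whether it lies near PEP-CTERM or exopolysaccharide genes.

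From the search as planned, you could conclude only that this membrane protein is conserved across your fourteen Sphingomonas species. Its top score does not single it out for a role in PEP-CTERM processing.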